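A water bath at 56°C is the first stop for many bottles of cell culture serum. Afterwards, the serum still supports growth, but forms less of a complex between its carrier protein afamin and the cellular signal Wnt3a. The heat probably injures the carrier.

Freezers have their own casualties. Cells' uptake vesicles can be spread into flat membranes for watching viruses fuse. After freezing, they can yield membranes that capture virus but permit no fusion, possibly because they form incorrectly. In both cases, ordinary handling leaves enough intact to reassure the experimenter while a particular ability fades.

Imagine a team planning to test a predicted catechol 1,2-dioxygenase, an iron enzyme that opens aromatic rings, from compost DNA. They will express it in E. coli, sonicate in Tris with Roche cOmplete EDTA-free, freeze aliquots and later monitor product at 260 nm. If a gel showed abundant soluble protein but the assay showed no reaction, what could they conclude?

The protein would have been judged only after treatment, when presence is no guarantee of performance. Its band offers the same false comfort as growing cells or captured virus. The team might reject a good gene, or chase an imaginary iron shortage.

One yeast counterpart is inactivated by freezing. Temperature isn't the whole story, though, because that protease inhibitor cocktail independently removes about nineteen-twentieths of its activity, by means still unknown. The compost enzyme may share either weakness, so the result would be inconclusive.

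The team should divide fresh cells, lyse them with and without cocktail, and assay both promptly, unfrozen, with 0.5 mM catechol. They should also add the original dose to some inhibitor-free lysate. Activity that emerges without the cocktail and falls on its return would establish both a working gene and interference.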